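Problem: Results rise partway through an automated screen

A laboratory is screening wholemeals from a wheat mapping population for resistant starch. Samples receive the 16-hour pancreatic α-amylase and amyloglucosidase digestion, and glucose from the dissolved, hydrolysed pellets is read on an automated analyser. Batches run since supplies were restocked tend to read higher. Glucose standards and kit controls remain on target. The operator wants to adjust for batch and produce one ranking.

Check the pancreatic α-amylase lot numbers first. A new lot can double wholemeal readings with little effect on kit controls or purified starch. This happens during digestion, so no glucose detector avoids it. Centring each batch is unsafe because flours shift unequally.

If both lots remain, digest identical flours spanning your range with each over several runs, keeping other reagents fixed. For every flour, take ln(new/old) in each run, then exponentiate the mean and its confidence limits. Apply one correction only if these factors agree across flours. If they differ, or the old lot is finished, reassay retained samples with one reserved lot. Include stored normal and high-amylose wholemeals in every batch from now on.

Confirm shortlisted lines with a second lot, using identical milling, at least three biological replicates and dry weights. Even ratios within one batch can depend on the lot, so report conflicting results separately and keep only conclusions common to both.

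Few lots have been compared, so let your paired test decide whether the enzyme explains this rise.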